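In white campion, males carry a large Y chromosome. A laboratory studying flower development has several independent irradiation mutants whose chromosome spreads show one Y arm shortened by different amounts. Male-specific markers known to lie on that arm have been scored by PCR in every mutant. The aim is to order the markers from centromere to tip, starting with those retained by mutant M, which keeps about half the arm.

Consider what irradiation leaves behind. Each damaged arm consists of a stretch running from the centromere to a break, plus any detached pieces that were rejoined during repair. Microscopy estimates the length of the stretch and can overlook small pieces. PCR detects both without distinguishing them. A band from M therefore does not establish a proximal position.

Now take M and two mutants with progressively longer arms, the first broken just beyond M. Write their scores in that order, using 1 for presence. Moving outward along simply truncated arms can generate only 111, 011, 001 and 000. Of these, only 111 supports a position proximal to M's break.

A distal piece retained in M changes 001 to 101, or 000 to 100. Those patterns reveal the problem, and the marker should be placed with M's score ignored. It would also change 011 to 111, which is why the second break should be close to the first.

Because simple losses must nest, choose the mutant order that produces the fewest forbidden patterns across all markers, even where the spreads suggest otherwise. Retest single exceptions, bin shared ones separately, and compare the result with an independent Y map or assembly.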